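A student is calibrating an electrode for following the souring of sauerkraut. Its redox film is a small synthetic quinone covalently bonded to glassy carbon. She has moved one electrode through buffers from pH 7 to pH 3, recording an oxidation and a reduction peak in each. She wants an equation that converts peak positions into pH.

Peak positions report equilibrium chemistry provided the same species persists throughout. Adsorbed proteins can violate that condition, because acid may irreversibly alter their fold on a surface. This film is a bonded small molecule with no fold to lose, so the ordinary derivation applies.

Reduction consumes m protons and n electrons. Putting proton activity into the Nernst equation gives E = C − 59(m/n)pH, in millivolts at 25 °C. With two of each, expect about −59 mV per unit. Average each peak pair, fit these midpoints against pH, and calculate pH = (E − intercept)/slope.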